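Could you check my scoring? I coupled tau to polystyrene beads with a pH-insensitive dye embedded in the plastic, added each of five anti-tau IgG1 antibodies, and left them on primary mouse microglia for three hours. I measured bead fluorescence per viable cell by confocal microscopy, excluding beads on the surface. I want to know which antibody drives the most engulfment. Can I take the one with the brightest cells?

Yes, you can. Brightness misleads when the signal is immunostained tau, which microglia digest while taking up more. An antibody that engages Fcγ receptors can then leave cells dimmer by speeding clearance. Your dye sits inside plastic that lysosomes cannot digest, so an engulfed bead keeps its signal after its tau coat is gone.

Subtract the background from bead-free wells, divide each candidate's internal fluorescence per viable cell by that of the matched isotype, and average the ratios across independent preparations. The highest ratio marks the most bead engulfment.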